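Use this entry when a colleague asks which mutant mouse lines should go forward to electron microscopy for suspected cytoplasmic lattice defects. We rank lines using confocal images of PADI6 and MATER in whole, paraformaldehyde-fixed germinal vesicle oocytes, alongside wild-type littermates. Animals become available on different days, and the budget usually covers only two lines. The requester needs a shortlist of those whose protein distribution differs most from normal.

1. Schedule staining for each collection day. Fixed oocytes left overnight, even in buffer, can develop a false cortical ring of both proteins, which could invent a phenotype or conceal one.
2. Fix in 4% paraformaldehyde and permeabilize in 0.5% Triton X-100 for 30 minutes each, washing after both. Keep blocking brief, because it adds to the wait.
3. Apply primary for one hour at room temperature. Extending it overnight for better penetration produces the same ring.
4. Wash, give secondary for one hour at room temperature, wash, and mount. Any overnight break belongs after the primary, in buffer at 4 °C, when the pattern keeps.
5. Divide cortical by interior mean intensity in unsaturated equatorial images, leaving out nuclei. Wild type should be near one, so ringed controls call for a repeat.
6. Hold spare wild-type cells overnight before staining and look for a higher ratio. Other groups report mixed results, so our antibodies need their own check.
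7. Rank lines by their difference from littermates, using promptly stained cells only. Verify cortical enrichment in sections before booking, since tubulin can look normal despite the artifact.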